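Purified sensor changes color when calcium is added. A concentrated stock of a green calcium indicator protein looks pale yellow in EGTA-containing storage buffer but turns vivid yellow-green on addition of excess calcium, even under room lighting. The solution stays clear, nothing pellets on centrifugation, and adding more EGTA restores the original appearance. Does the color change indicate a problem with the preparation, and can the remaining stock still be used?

The color change is normal, and the stock can still be used. In GCaMP-type indicators, the calcium-free chromophore is mostly protonated and absorbs near 400 nm, so it looks pale yellow. Calcium binding favors the deprotonated form, which absorbs near 490 to 500 nm and fluoresces strongly enough to see in room light. Reversal with EGTA and the lack of precipitate are what you'd expect from soluble, working protein.

Keep the untouched stock in its storage buffer, protected from light, and freeze small aliquots at −80°C for long-term storage. The portion you tested now contains extra calcium and EGTA, so exchange it into fresh buffer before quantitative titrations. Carryover would alter free calcium, and calcium binding to EGTA releases protons that can lower the pH.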